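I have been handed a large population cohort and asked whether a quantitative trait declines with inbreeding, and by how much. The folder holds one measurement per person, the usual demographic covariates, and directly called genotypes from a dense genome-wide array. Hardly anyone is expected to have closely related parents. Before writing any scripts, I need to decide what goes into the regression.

F_UNI tempts me because it needs no tuning. But if the harmful recessives are mainly rare, its sensitivity to common alleles matching by luck is measurement error, worst in outbred people. Long homozygous stretches track those rare variants better.

My predictor will therefore be F_ROH, the total autosomal kilobases in runs exceeding 1.5 Mb divided by 3,000,000, adjusted for age, sex and ten principal components. F_UNI would retain only about var(F_ROH)/var(F_UNI) of that slope, however large the cohort.

The evidence isn't unanimous, so I'll test that ratio against my own two slopes.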